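A hasty reader would blame a gene knockdown for ragged fly gut stem cells that stay ragged when cell death is blocked. Yet the blocker, DIAP1, can itself enlarge the cells, for unknown reasons, and bigger cells have more convoluted outlines.

Brain MRI invites a similar error. White matter with fanned-out fibres tends to have less myelin, so a signal change plotted against fanning also carries a density effect, and can be credited to the wrong tissue property. In both cases, a second difference between samples enters the number being interpreted.

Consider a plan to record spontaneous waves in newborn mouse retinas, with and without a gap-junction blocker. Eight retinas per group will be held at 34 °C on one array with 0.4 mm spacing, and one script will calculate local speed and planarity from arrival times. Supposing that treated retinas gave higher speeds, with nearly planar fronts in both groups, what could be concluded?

Here too the groups may differ in something else that enters the score, namely the shape of fronts between electrodes. Speed is the inverse of the arrival-time gradient, and sparse sampling probably averages conflicting gradients into a shallow one. Irregularity thus corresponds to cell size or myelin density: a drug that merely disorders waves could seem to accelerate them. In mouse cortex, coarse sampling makes complex waves look faster and more planar, enough to reverse a ranking. In retina this remains a suspicion.

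Conclude only that apparent speed is higher at 0.4 mm. Unlike cell size, the interfering trait cannot be read from the same data, so high planarity is no defence. Image both groups at about 0.05 mm, downsample the signals stepwise to 0.4 mm, and detect waves afresh each time. Claim faster propagation only if the treated group keeps its lead toward finer spacing.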